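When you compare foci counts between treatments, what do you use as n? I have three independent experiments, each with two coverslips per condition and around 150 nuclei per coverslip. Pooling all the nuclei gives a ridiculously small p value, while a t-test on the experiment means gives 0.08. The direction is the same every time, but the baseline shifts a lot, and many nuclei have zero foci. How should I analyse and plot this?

I use the number of independent experiments, so your n is 3. Nuclei and coverslips are subsamples, and pooling them greatly overstates your certainty. If your t-test was unpaired, though, it counted the baseline shifts as noise.

1. Calculate mean foci per nucleus for each coverslip, including zeros, then average the two coverslips to get one value per condition per experiment.

2. Run a paired t-test on those values. If the treatment acts as a fold change, as is common for counts, log the means first. Zeros in individual nuclei won't interfere. With several treatments, use ANOVA with experiment as a block.

3. Report the fold change with its 95% confidence interval and exact p value. The percentage of nuclei with foci is a useful secondary measure.

4. Draw a SuperPlot, with individual nuclei as faint points and experiment means as large symbols, coloured by experiment and joined across conditions.

A negative binomial mixed model is an alternative that usually accommodates the zeros. Include experiment, experiment by treatment and coverslip effects, but expect little gain from only three repeats. Avoid a Wilcoxon signed-rank test, which cannot give a two-sided p below 0.25 with three pairs.

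If 0.08 was already the paired result, report a consistent but uncertain effect. To settle it, fix the number of further experiments in advance, since more repeats will help far more than more nuclei.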